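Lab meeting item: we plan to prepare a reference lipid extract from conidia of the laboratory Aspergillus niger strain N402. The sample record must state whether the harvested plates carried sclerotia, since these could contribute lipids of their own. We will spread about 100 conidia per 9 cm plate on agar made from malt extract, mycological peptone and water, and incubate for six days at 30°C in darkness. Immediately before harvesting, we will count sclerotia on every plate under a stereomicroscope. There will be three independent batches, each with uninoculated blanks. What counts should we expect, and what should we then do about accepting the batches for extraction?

We start with what this strain does on this medium. N402 is a short-conidiophore laboratory derivative that conidiates heavily on malt extract agar. Some A. niger isolates can make sclerotia, but this generally takes special inducing conditions, such as certain fruit supplements, or particular mutations. Darkness favours sclerotia in some aspergilli, but we have no reason to think it sufficient in N402. With 100 conidia on roughly 60 square centimetres, colonies will start about 8 mm apart and merge into a dark, sporulating lawn well before day six.

Could we record zero while sclerotia were present? A dense lawn can conceal small initials, but developed sclerotia are pale, firm bodies approaching a millimetre or more across, readily distinguished from dark conidial heads under a stereomicroscope. We inspect every plate immediately before harvest, so there are no unsampled plates and no interval in which more could form. Could we count something that isn't a sclerotium? White hyphal tufts and immature heads might catch the eye, but neither is a compact, hard body. A contaminant from the medium or from pouring should tend to appear on the blanks too, and would usually look out of place in the lawn.

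Next we follow the harvest into the tube. Conidia are only about 4 micrometres across, so any routine filtration that removes hyphae would also hold back a stray sclerotium. Lipid carryover would therefore need a structure that this strain is unlikely to make to escape inspection and then travel with the spores. That is too remote to justify another assay or a change of medium.

We should expect zero sclerotia on every inoculated plate in all three batches, and no growth on the blanks. The risk of a sclerotial contribution is negligible, so we do the planned counts, record "no sclerotia observed" once they confirm it, and accept the batches for extraction as usual.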